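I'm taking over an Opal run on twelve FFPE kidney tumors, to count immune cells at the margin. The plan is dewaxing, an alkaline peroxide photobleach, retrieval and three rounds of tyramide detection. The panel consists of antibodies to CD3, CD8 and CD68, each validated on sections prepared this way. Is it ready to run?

The roughest treatment comes ahead of all labeling, which makes me ask whether we're guarding something that needs no guard. Anchored signals often endure more than expected: biotin-tagged tissue remains usable for protein capture after an avidin stain, probably because hot detergent frees the tag.

That caution costs information only if the workaround sacrifices something. In RNAscope it does, since early bleaching impairs staining, probably by degrading RNA, while the finished amplification trees tolerate it. There I'd bleach between AMP3 and the first HRP reagent.

But this panel has no RNA target and no trees. It detects three proteins whose epitopes are known to stain after this preparation. I'll bleach first and run it as written.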